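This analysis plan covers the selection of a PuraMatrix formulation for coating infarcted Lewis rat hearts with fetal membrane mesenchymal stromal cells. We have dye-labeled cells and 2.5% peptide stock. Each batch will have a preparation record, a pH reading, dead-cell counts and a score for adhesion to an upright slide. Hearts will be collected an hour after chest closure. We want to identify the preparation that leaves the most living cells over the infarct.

Candidates will be unneutralized peptide, freshly combined with cells in Hanks' balanced salt solution at 0.8–1.0% final concentration. A pH of 4–5 will not disqualify a batch, since these cells withstand it for an hour.

We will exclude peptide pretreated with NaOH, which aggregates and increases cell death. Sonicated aggregates will also be excluded, because they spare cells and stick to slides yet largely vanish from beating hearts.

Among candidates matching saline viability at 10 and 60 minutes, retention on the heart will decide. Slide scores will serve only to eliminate runny mixtures.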